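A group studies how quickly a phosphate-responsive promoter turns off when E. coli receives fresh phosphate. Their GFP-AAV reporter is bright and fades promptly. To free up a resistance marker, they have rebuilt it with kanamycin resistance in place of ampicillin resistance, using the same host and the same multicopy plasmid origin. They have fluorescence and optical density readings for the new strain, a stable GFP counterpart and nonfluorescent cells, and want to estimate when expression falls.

The analysis follows from how fluorescent protein is made and lost.

1. Let n gene copies each produce protein at rate a. Immature protein U matures at rate m, is degraded through its AAV tag at rate k, and is diluted by growth at rate g. Treating these as first-order processes gives dU/dt = na − (m + k + g)U.

2. Mature protein F arises from U and suffers the same degradation and dilution, so dF/dt = mU − (k + g)F.

3. Setting both derivatives to zero gives F = nam / [(m + k + g)(k + g)]. Degradation therefore costs signal twice, by removing protein both before and after it becomes fluorescent.

4. If n falls to one, F can sink below background. This is why AAV may work on a plasmid yet fail in the chromosome, where the gentler ASV tag is the starting choice, especially for tag-sensitive mNeonGreen.

5. This group has kept its host and multicopy origin, so n should be essentially unchanged. The fluorescent protein is also the same. They should keep AAV and analyze the data as usual.

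6. To obtain F, they subtract medium blanks, divide fluorescence by optical density, and subtract the corresponding value for nonfluorescent cells. The slope of the natural logarithm of optical density against time gives g.

7. Published decay rates do not all agree, so they should measure k. Provided the cells are sensitive, they add chloramphenicol and spectinomycin and read every ten minutes for three hours. Once maturation finishes, the ratio of tagged to stable signal falls approximately as exp(−kt). Its halving time T gives k = ln(2)/T. They repeat this in each growth condition used.

8. Rearranging step 2 gives mU = dF/dt + (k + g)F. This is the rate at which new fluorescence appears. Its fall after phosphate addition marks the drop in expression, delayed slightly by maturation.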